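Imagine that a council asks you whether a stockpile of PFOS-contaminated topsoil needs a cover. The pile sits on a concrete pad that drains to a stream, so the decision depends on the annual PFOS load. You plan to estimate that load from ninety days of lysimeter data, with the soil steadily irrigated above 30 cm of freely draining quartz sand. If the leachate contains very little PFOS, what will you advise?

Count the PFOS in the sand before you advise anything. Extract the bed, add its PFOS to the amount collected in leachate, and check that sum against what remains in the soil and what you started with. The sum is your release over the test.

Why go to that trouble? A thick, drained sand bed retains PFOS, and you wait months for the main breakthrough to begin. Your stockpile has no such bed beneath it. Scale up the early leachate alone and you could seriously underestimate the stream's load, then wrongly advise against a cover.

You can also catch this at the design stage. Run equally dilute PFOS, matching your leachate, through small outlets with and without sand at your real unsaturated flow. Ask how the extra lag, in millimetres, compares with ninety days' drainage. If it's a considerable share, first try slimming or dropping the bed in a small soil test. Success isn't assured, since fines may carry PFOS through and soil wetness may change.

Base your advice to the council on everything that left the soil, including what stopped in the sand.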